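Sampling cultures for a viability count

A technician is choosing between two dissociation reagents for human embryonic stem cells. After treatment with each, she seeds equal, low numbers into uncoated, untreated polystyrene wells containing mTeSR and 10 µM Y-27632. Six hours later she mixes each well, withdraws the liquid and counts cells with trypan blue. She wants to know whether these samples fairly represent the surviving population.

They do, because cells in mTeSR fail to attach to untreated plastic even with Y-27632. Sampling only the liquid becomes misleading in fibroblast-conditioned medium, where sustained ROCK inhibition lets sparse cells adhere to the same surface and grow separately. Her medium does not support this, so the ordinary count applies. She should pool each well's contents with one rinse, disperse any clumps gently and count unstained cells. Multiplying the dilution-corrected concentration by the pooled volume, then dividing by the live cells seeded, gives the surviving fraction.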